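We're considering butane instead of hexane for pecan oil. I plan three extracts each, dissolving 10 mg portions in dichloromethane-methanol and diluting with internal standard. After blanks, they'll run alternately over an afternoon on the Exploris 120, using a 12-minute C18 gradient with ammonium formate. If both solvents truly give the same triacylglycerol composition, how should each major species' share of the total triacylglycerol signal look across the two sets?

On C18, triacylglycerols separate mainly by chain length and unsaturation, and ammonium formate lets you see them as ammonium adducts. Each species has its own response factor, so its share of the signal isn't exactly its share by mass. Those factors will be the same for both oils at similar concentrations in the linear range, though, and dividing by the total signal removes small differences in weighing, dilution and injection volume.

Could drift over the afternoon make identical oils look different? Six injections at 12 minutes plus re-equilibration take roughly an hour and a half to two hours. Any general change in sensitivity over that time moves all the peaks together and cancels out of the shares. Retention should move by only seconds on an equilibrated column, and you can still follow each peak by accurate mass. To create a solvent difference, drift would have to favour particular species and also line up with one set of extracts. These are chemically similar compounds, and alternating leaves the two sets only one injection apart on average, so drift is too small to matter here.

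So each major species should have essentially the same share in the butane and hexane extracts. For pecan, I'd expect both profiles to be dominated by oleic- and linoleic-rich species, such as TG 54:3 (mostly triolein), 54:4 and 54:5, with the palmitate-containing 52:2 and 52:3 also prominent. As a rough estimate, replicate shares of the major peaks should agree to within a few percent of their value, so a species at 25% might run from about 24% to 26% in either set. Plotted together, the butane and hexane points should generally intermingle, with their means differing by about as much as ordinary extract-to-extract scatter would predict.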